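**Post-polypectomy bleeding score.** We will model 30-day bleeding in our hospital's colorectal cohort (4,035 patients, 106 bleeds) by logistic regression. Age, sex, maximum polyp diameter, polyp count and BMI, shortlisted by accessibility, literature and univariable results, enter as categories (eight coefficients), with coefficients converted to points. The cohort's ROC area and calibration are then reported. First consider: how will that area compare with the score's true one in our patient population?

A regression fits some chance features of its development data, so its ROC area in those patients tends to exceed its area in new ones. The size of that optimism depends mainly on the number of events relative to the freedom the model has to fit them.

Here, 106 bleeds support eight coefficients, or about 13 events each, alongside 3,929 patients who did not bleed. Substantial overstatement would be expected with a few dozen events, many more coefficients, or an extensive search through predictors and cutoffs. Using univariable results adds a little freedom beyond the eight coefficients, but the shortlist is also constrained by accessibility and the literature, and a strong predictor such as polyp diameter would be chosen in almost any sample. Converting coefficients to points loses a little detail without giving much further opportunity to fit noise.

For a moderately discriminating model of this size, a rough estimate of the optimism is 0.01 to 0.03. An apparent area of 0.78, for example, would suggest a true one near 0.76. By comparison, ordinary sampling uncertainty with 106 events gives a 95% interval of roughly 0.05 on either side. The expected bias is smaller than that uncertainty and far too small to make an uninformative score look like a good one.

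Report the area with its confidence interval. Repeating the selection and fitting in bootstrap samples will put a number on the small correction, using the data already collected.

The cohort's area should be close to the score's true area in our patient population, probably about 0.02 too high, which is unlikely to change our judgement of its usefulness.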